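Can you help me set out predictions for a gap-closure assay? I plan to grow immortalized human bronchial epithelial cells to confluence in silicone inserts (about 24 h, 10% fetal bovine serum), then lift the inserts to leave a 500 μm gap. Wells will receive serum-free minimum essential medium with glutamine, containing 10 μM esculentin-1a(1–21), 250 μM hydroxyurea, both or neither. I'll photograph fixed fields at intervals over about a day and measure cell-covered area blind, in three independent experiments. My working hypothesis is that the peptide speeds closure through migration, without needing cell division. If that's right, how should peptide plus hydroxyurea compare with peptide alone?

If this experiment misled you despite good-looking controls, the likeliest hidden step would be the division block. Hydroxyurea at 250 μM is a modest dose, and cells already past S phase can still divide. Unchanged closure could then look independent of division when some had continued, and area measurements wouldn't reveal it.

For that to reverse your conclusion, though, residual division would have to supply most of the peptide's extra coverage. That is unlikely in cells that start confluent and spend only about a day without serum, particularly at early time points. A 500 μm gap needs each edge to advance just 250 μm, which migration and spreading can achieve. EdU labelling in parallel wells would confirm the block. Hydroxyurea might also slow movement through toxicity, but this exposure is mild, and your hydroxyurea-only wells would show a substantial general effect.

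If your hypothesis is right, peptide plus hydroxyurea should close the gap at about the same rate as peptide alone, with both ahead of untreated and hydroxyurea-only wells. The peptide's advantage over its matching control should be largely preserved. Compare the curves before the gaps close, since complete closure hides differences in speed.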